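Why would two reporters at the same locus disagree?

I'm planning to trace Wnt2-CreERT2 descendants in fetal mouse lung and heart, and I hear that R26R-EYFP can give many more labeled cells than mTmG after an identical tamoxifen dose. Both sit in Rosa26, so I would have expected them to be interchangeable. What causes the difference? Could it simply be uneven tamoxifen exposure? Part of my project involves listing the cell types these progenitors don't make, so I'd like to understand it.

The difference is real and large. After induction at E8.5, EYFP typically labels more than ten times as many cells in the E17.5 lung, with wide variation, and there is a gap in the heart too. Uneven tamoxifen exposure can't account for it, because it persists when one embryo carries both alleles.

The probable explanation is that mTmG is harder to recombine, although expression or detection could contribute. These are different constructs despite their shared address.

Whatever the mechanism, it matters for your list. Lung capillary endothelium is a true fate of this lineage and shows up with EYFP, yet mTmG labels it thinly enough to be overlooked. For an E8.5 pulse, choose EYFP, without expecting it to catch every descendant. For another dose, stage or driver, check the size and direction of the gap yourself.

When a cell type seems unlabeled, first look harder at the material you have. Stain 150 μm slices for a marker of that cell type and image them on a confocal. With endomucin, this shows labeled distal lung endothelium in either reporter line.

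If you still see nothing, a side-by-side test will settle whether the reporter is responsible. Mate your driver to EYFP/mTmG animals to obtain siblings with one allele or the other. Give tamoxifen to two or three litters and withhold it from one to check leak. Measure total labeled cells on a cytometer with separate GFP and YFP filters, then count the disputed cell type using matched imaging.

If counts agree, either reporter will serve. If one gives fewer cells but the same fates, it underlabels. If a fate appears with only one and untreated embryos are clean, the other misses it. Two negatives make exclusion stronger, though short of proof. Until you have run that comparison, head your list "not detected."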